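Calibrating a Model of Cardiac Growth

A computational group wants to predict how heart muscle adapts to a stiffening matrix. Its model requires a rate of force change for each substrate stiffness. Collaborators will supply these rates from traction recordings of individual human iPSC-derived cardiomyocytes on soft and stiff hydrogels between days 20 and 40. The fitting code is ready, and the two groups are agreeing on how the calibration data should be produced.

The fitted rates will inherit the effects of the culture medium. Reintroducing glucose after purification gives large, strong cells initially, followed by weakening and earlier death, chiefly on stiff gels. The model would attribute all of this to mechanics.

Specify uninterrupted lactate feeding from purification through replating to day 40, using glucose-free RPMI 1640, glutamine, insulin-supplemented B27 and 4 mM sodium DL-lactate, refreshed every two days. No glucose recovery is required. Since experience across laboratories is inconsistent, collect full-length series in both media at each stiffness and check whether rates and retention differ.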